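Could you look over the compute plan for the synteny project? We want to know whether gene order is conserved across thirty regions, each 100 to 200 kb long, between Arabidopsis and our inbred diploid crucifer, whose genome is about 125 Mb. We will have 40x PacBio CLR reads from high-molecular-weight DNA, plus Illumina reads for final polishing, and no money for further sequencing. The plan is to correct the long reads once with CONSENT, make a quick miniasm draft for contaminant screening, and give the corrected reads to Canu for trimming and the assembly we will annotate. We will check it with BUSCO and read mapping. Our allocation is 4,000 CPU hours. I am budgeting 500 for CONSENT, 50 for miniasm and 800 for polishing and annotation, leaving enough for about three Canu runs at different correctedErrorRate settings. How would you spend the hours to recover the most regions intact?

Your 40x coverage comes to about 5 Gb of reads, and your budget leaves 2,650 hours for Canu, or nearly 900 per run. For a genome this small, I would expect a complete Canu run, including its own correction, to take several hundred to perhaps 1,500 hours. That depends on your cluster and the repeats, but it suggests you don't need an outside corrector to make the assembly affordable.

This matters because all three planned runs would inherit the same correction. Each region spans roughly ten to twenty read lengths, and its continuity may depend on just a few reads crossing a transposon or tandem duplication. Canu's defaults for corrected PacBio reads allow about 4.5 percent difference in an overlap, or roughly two percent error per read. If CONSENT leaves noisier stretches, trimming may cut those bridging reads. If it blends similar repeat copies, their distinguishing bases are lost. Raising correctedErrorRate can recover noisy overlaps, but it makes repeats harder to separate and cannot restore those bases. Canu's own correction is designed to limit mixing between copies and to suit its later stages.

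The other likely troubles look smaller. Inbreeding should remove most breaks caused by divergent haplotypes, 40x makes simple coverage gaps rare, and Illumina polishing should fix most small errors affecting annotation. Miniasm accepts raw reads, so the contaminant screen doesn't need CONSENT either. However, your checks could miss lost continuity, since a gene of a few kilobases can score as complete in BUSCO while its region lies in three pieces.

I would drop CONSENT and give Canu the raw reads for correction, trimming and assembly. Keep the 50 hours for miniasm and 800 for polishing and annotation, and allow about 1,500 for that first run. Judge it by how many of the thirty regions lie on single contigs, with raw reads spanning any apparent rearrangement. If some remain broken, use the other 1,650 hours to rerun from Canu's corrected reads at one or two other error settings. I am fairly confident this is the better use of the allocation, though the easier regions would probably survive either route.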